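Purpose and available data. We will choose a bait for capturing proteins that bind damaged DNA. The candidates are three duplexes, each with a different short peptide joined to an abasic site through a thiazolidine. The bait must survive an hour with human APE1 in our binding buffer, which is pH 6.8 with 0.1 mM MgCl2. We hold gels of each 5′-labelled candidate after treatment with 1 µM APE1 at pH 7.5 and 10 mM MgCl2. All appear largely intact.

Retest every candidate at 0.1 mM MgCl2 and pH 6.8 before selecting a bait. High magnesium suppresses incision of these adducts even with micromolar APE1, whereas in our binding conditions about 20 nM could cut most of a bait within the hour. That estimate rests on one peptide and sequence, so each candidate will be measured.

Freshly annealed duplexes will be assayed in both buffers at 30°C with 0.1–600 nM APE1, allowing for EDTA carryover. We will sample from 0 to 60 minutes and, once the rate plateaus, extend time instead of adding enzyme.

From 20% urea gels we will quantify the adduct band, since free abasic DNA also generates product. The slope of ln(fraction remaining) against time gives −k for each phase. Candidates will be ranked by survival at one hour.

Controls will comprise no enzyme, 10 mM EDTA replacing magnesium, and abasic and undamaged duplexes. Incision requires loss beyond controls and a retarded, peptide-bearing fragment with a 3′ label. A bait counts as resistant only if it withstands prolonged excess enzyme in both buffers while the abasic control is cut.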